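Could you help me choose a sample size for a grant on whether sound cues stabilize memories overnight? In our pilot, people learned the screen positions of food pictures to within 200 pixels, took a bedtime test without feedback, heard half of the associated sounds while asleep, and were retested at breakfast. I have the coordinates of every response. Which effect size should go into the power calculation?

The usual choice, baseline-adjusted distance from the target, discards direction and can hide stabilization, inflating your sample size. Loose training leaves people remembering slightly wrong positions, which your sounds presumably reactivate.

Measure each picture's drift, the distance between its bedtime and breakfast placements, excluding likely bedtime guesses. Provided that drift, pooled over conditions, averages below breakfast target error for most people, calculate everyone's uncued minus cued mean drift. Divide the mean of those differences by their standard deviation. Report the accuracy effect too, and calculate power for both, since drift's advantage is unproven.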